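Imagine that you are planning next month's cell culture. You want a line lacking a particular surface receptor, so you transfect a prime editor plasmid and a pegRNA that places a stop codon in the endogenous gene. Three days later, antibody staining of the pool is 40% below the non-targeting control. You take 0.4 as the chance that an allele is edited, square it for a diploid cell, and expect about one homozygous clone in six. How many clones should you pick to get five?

Protein loss in freshly transfected cells can exceed what editing explains. On reporters, a targeted nickase can lower protein without writing anything, and without lowering mRNA. We know less about endogenous genes, so check yours.

Run three matched transfections: editor with a non-targeting guide, editor with your pegRNA, and that pegRNA with an H840A nickase that has no reverse transcriptase. At 72 hours, stain the cells and extract DNA. Whatever staining the nickase group loses against the non-targeting group is your background. Then deep-sequence the locus and divide exact edits by all aligned reads, keeping indels apart. Plan your cloning from that fraction.

Why does this matter so much? You squared the number, so you magnified the error. Suppose, purely for the arithmetic, that the true fraction is 0.2. One clone in six becomes one in twenty-five, and about 30 picks become 125. Squaring is itself rough, because alleles within a cell are not edited independently. Finally, confirm receptor loss in clones that sequencing shows to be homozygous.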